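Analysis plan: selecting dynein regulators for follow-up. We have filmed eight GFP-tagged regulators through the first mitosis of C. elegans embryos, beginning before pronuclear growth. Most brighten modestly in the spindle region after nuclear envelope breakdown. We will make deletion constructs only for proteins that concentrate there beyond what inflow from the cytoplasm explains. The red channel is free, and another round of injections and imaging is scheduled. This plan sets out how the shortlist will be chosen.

The shortlist will be scored against polyethylene glycol (PEG). Size-matched dextran is unsuitable because it concentrates in the spindle region itself, with similar timing across sizes. If a tracer and a protein were both enriched 1.5-fold, their ratio would be one, and we would discard a real candidate.

1. Inject gonads with nonreactive rhodamine-PEG and wait at least three hours. We estimate 20–40 kDa for proteins near 70 kDa.
2. Confirm that PEG alone stays outside intact pronuclei, then settles at a spindle-to-cytoplasm ratio near one, like free GFP in separate embryos. Evidence for PEG is limited, so a clear overshoot will mean changing the dye or polymer.
3. In each channel, calculate N as mean spindle intensity, with centrosomes masked, divided by mean embryo intensity before pronuclear growth.
4. Align movies by tracer entry. After PEG plateaus, calculate E = N_protein/N_PEG.

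Proteins with E consistently above one across embryos will advance, although this does not establish specific binding. Because the division is not a validated procedure, we will also report N and recheck the tracer if the two differ substantially.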